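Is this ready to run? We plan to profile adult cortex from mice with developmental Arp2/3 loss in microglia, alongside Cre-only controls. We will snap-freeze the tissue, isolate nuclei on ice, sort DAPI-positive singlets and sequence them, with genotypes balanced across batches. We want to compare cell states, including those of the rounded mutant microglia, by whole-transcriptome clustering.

Most people would worry about activation during warm digestion, but your frozen tissue never undergoes it.

I looked harder at the sort, since collecting altered cells by a signal can exclude those that stop displaying it. Receptor probes can miss impaired tumour T cells in this way, probably because binding is too weak. Your mutant microglia can likewise split into CD11b-high and markedly CD11b-low groups while staying CD45-low, so a gate expecting bright, activated cells would lose many.

That bias needs a selection signal that falls with the phenotype. Yours is DNA, which a nucleus contains however little CD11b its cell makes. Go ahead with the DAPI sort and the balanced batches as written.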